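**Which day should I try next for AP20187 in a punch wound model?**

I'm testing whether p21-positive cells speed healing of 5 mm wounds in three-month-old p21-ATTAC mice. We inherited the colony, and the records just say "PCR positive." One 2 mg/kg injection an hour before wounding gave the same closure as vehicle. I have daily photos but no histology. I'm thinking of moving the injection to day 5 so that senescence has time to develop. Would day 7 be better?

**Accepted answer**

Keep your schedule and find out how many transgene copies your mice carry. That dose can slow healing in homozygotes yet do nothing detectable in heterozygotes, probably because they express too little caspase. Without evidence of killing, your result is inconclusive.

1. Determine breeder zygosity, which a positive band cannot reveal. Run genomic qPCR and calculate ΔCt = Ct(transgene) − Ct(reference gene). Subtract the ΔCt of a known heterozygote to get ΔΔCt. The value 2^(−ΔΔCt) is near one for heterozygotes and two for homozygotes. Any carrier with a wild-type parent can be your calibrator.

2. Breed homozygotes for both treatment arms. Expect a quarter from two heterozygotes, half from a homozygote and a heterozygote, all from two homozygotes, and none from a wild-type cross. Divide the number needed by that fraction, so 20 mice take about 80, 40 or 20 pups from the three useful crosses.

3. Repeat your regimen, including drug-treated wild types and ideally heterozygotes. Skin keeps p21 mRNA ready, so protein appears at the edge within 1.5–3 hours. By day 5 you would probably have missed the cells' contribution, however numerous they are. Test timing in a separate cohort dosed on day 3.

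4. Photograph daily, divide each area by its day 0 value, and make days 1–3 your main comparison. Measure epidermal tongue length in early sections too.

5. Stain for p21 protein at about 24 hours. Count dermis and epidermis separately, because keratinocytes may persist while dermal cells disappear. Credit any effect only to cells you actually removed.

6. Confirm by another route, such as the p21 inhibitor UC2288 at 10 mg/kg on days 0–2 versus days 3–5.

The zygosity advice rests on few animals from one line, and labs do not all agree. Heterozygotes might respond to higher or repeated doses, so let step 5 settle what works in your colony.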